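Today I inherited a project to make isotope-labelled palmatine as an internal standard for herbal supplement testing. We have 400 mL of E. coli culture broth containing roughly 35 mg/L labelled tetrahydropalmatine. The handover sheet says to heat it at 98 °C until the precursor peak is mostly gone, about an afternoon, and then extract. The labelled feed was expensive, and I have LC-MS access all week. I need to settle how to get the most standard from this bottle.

I should heat until palmatine levels off, budgeting about 36 hours, and find that point on small aliquots before committing the bottle. The sheet's endpoint only tells me that the first step of a four-electron oxidation has happened. Much of the label would probably still be in partly oxidized forms, so extracting after an afternoon could leave me with a quarter of what I could have had.

I will begin by measuring labelled precursor (S0) and labelled palmatine (P0) in unheated broth. Any palmatine already there must be subtracted, or I will flatter the heating step. My calibration has to reach about 0.99 × S0 + P0 in mg/L.

Next I will cap replicate small vials, each with the same air space, and put them at 98 °C. Sets will go for analysis at 0, 4, 12, 24, 36 and 48 hours.

After converting precursor (S) and product (P) to molar units, I will log consumption as 1 − S/S0, net yield as (P − P0)/S0, and the gap as S0 − S − (P − P0). I will write off that gap only when palmatine has flattened or begun falling. Flat means no increase beyond replicate error over many hours, since a one-hour check could hide a slow climb.

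The intermediate explanation is unproven, and the evidence covers just two substrates, so I cannot assume that yeast timings hold in bacterial broth. If late product gains outstrip precursor losses, I have a reservoir here too. I can also watch the dihydro signal at m/z 354 plus the shift from the retained label.

I will promise no quantity yet, as net yields span roughly a third to four fifths. The bulk vessel will change the air supply, so I will follow palmatine over time there as well and extract when it stops rising.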